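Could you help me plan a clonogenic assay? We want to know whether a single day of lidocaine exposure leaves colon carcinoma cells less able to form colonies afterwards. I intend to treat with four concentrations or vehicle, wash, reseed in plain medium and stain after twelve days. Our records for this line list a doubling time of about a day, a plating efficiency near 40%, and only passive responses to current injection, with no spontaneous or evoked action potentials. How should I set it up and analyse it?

Go ahead with your treat, wash and reseed design, and normalise each dose to a vehicle control handled in the same way. That directly measures the lasting effect you care about.

Removing a sodium channel blocker can mislead when cells normally fire. They may compensate while silenced and become overactive afterwards, which is why testing a need for firing takes continuous inhibition. Your line responds passively and has no action potentials to silence, so that rebound is not expected and you need no additional controls for it.

After washing, make a single-cell suspension and seed about 250 cells per well in six-well plates, which should give roughly 100 control colonies. Seed extra cells at doses where you expect substantial killing. Use triplicate wells and repeat on at least three separate occasions.

Count colonies of 50 or more cells with the labels hidden. Plating efficiency is colonies divided by cells seeded, and surviving fraction is treated efficiency divided by vehicle efficiency. Plot that fraction against concentration, and read a decline as a lasting loss of colony-forming ability.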